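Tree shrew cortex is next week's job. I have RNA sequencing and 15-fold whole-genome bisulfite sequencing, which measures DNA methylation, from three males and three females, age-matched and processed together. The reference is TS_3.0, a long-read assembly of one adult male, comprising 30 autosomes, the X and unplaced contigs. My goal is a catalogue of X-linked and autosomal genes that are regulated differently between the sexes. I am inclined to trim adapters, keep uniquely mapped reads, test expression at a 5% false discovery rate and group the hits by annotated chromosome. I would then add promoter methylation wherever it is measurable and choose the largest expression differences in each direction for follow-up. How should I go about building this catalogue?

Three animals per sex will limit us mostly to large effects, but that makes the catalogue incomplete without making it wrong, and joint processing limits batch effects. Fifteen-fold bisulfite coverage falls to about sevenfold on the male X, which is noisy for single sites but adequate when pooled across a promoter.

The reference needs more thought. It came from a male, so Y DNA went into the assembly, yet no Y chromosome is listed. That sequence must be missing, sitting among the unplaced contigs, or joined to the X or an autosome. If a Y gene is missing, its reads can land on the related X gene, and keeping unique alignments will not help because the competing location is absent. If it is misplaced, its reads map perfectly under the wrong chromosome label.

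Either route could give us convincing male-biased expression in a supposedly X-linked or autosomal gene. Every male would show it, so false discovery control would let it through, and a gene absent from females would rank near the top of our follow-up list. Added Y reads could also mask the female bias of an X gene escaping inactivation. Methylation would offer no independent reassurance, since a Y promoter would have no female reads and simply be set aside as unmeasurable.

Those missing reads are useful, though, because bisulfite data also measure DNA copy number. After normalisation, autosomes should have equal depth between sexes, X-specific sequence twice the depth in females, and Y sequence almost none in females.

Mislabelled Y expression is a substantial risk, so we should run the pipeline with two checks before grouping or ranking. First, we should compare male and female DNA depth locally across genes, including unplaced contigs, and list male-only loci separately as probably Y-linked. Second, we should inspect RNA reads at the remaining male-biased hits and X genes with known Y partners for variants shared only by males, then retest without those reads.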